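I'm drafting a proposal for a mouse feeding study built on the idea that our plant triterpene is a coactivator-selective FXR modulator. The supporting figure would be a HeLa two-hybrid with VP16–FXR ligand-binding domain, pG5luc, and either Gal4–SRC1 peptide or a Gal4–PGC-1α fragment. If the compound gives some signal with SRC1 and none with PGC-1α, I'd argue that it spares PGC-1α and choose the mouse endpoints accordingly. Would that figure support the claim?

It would not, because an ordinary agonist gives the same pattern in that setup. Your transfection has no RXR plasmid. Without one, obeticholic acid produces a weak SRC1 response and no apparent PGC-1α response in HeLa cells. Add RXR and the PGC-1α signal appears, as do SRC1 responses to weaker bile acids. Having Gal4 bind the DNA does not remove the need for FXR's partner, and you could end up designing an animal study around selectivity created by the assay.

Here is what I would do first.

1. In a 96-well plate, use 50 ng pG5luc and 5 ng of each hybrid per well. Set up both coactivators with and without RXR, balancing total DNA with empty vector.
2. Use RXR that is fused to neither Gal4 nor VP16. Begin at 5 ng, which is only a guess from transactivation work, and titrate to the lowest effective dose.
3. On the same plate, treat each arm with vehicle, obeticholic acid, chenodeoxycholic acid and your triterpene.
4. For each coactivator, give the same treatments to wells containing RXR and empty VP16 vector. A response there cannot be credited to your FXR hybrid.
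5. Examine the vehicle readings as well as fold induction, since a shifted baseline changes the ratio.
6. Confirm that obeticholic acid gives an FXR-dependent PGC-1α signal. Then hold RXR at that dose and run concentration curves against both coactivators.

Describe any signal you gain as recruitment in the presence of RXR. The partner might improve FXR's own binding or help tether the coactivator, and this assay doesn't separate the two.

If your compound recruits PGC-1α once RXR is supplied, drop the claim that it spares it. If it gives a solid SRC1 response but stays flat with PGC-1α while obeticholic acid recruits both, use that comparison as the figure in your proposal.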